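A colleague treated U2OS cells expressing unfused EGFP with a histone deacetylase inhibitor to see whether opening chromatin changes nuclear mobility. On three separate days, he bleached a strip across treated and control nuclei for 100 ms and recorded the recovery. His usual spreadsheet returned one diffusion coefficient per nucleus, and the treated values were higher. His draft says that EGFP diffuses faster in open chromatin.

That claim is premature. Slow molecules bleach disproportionately, so losing a slow pool of a few percent could raise his fitted coefficient with the fast coefficient unchanged. Reports of such pools for free EGFP conflict, so he must check his own cells. He should simulate diffusion within each nucleus through the actual bleach and imaging delay, fitting one component first in each condition. Next he should average residuals across nuclei, watching the earliest frames. A slow pool belongs only where it removes a reproducible mismatch. He can then compare the fast coefficient and slow fraction separately, resampling days for confidence intervals.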